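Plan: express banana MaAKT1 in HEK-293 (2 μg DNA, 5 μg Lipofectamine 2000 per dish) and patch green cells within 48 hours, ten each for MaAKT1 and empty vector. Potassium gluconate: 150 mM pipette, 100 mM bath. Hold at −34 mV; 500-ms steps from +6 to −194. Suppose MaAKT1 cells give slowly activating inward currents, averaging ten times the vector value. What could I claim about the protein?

HEK recording was established mainly for animal channels, and it assumes that the protein reaches the surface and works with the partners available there. A plant channel might not, since some AKT1 proteins need CBL–CIPK activation in heterologous hosts. That would complicate a negative result, but your supposed currents would show that no added plant partner is essential here, although host kinases could be contributing.

The method also assumes a quiet, stable host membrane, and −194 mV is much harsher for HEK cells than for plant cells. Could leak or native channels explain the current? Ordinary leak is instantaneous and roughly linear, while breakdown is erratic, so neither resembles smooth, repeatable, slow activation. Native hyperpolarization-activated chloride channels can open slowly, but inward current through them requires chloride efflux, which your gluconate pipette solution largely removes. The vector cells also experience the same lipid and voltage steps. An artefact would have to be tenfold larger specifically with MaAKT1 and mimic the expected kinetics, which is unlikely.

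Your solutions put the potassium equilibrium potential near −10 mV, so strong negative steps provide ample inward drive, and an AKT1-type channel should be mostly closed at the −34 mV holding potential. Potassium is the obvious charge carrier, though these steps alone do not measure its preference over other cations.

You could reasonably claim that MaAKT1 forms a functional, hyperpolarization-activated, inwardly rectifying channel in HEK-293 cells, mediating potassium influx as expected of an AKT1-type channel, without coexpressed plant regulators. To claim potassium selectivity specifically, show that tail-current reversal shifts by about 58 mV per tenfold change in bath potassium and that sodium substitutes poorly. Its contribution to potassium uptake in banana would need evidence from the plant.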